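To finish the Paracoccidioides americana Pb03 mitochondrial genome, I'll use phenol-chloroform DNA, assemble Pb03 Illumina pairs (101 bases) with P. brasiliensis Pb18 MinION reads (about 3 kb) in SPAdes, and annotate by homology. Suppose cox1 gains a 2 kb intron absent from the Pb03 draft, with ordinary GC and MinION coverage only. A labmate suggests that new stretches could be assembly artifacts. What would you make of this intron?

A misjoin is worth considering, since repetitive, AT-rich mitochondrial DNA can mislead an assembler. However, a misjoin would rarely produce a coherent intron between exons that reconstruct an intact cox1. Some 3 kb reads should also span a 2 kb insertion and both flanks. If they do, the sequence exists in real molecules, and its absence from an older draft is no reason to call it invented.

The larger question is whose molecules those are. Hybrid assembly assumes that both read sets describe the same genome, but here the short reads come from P. americana Pb03 and the long reads from P. brasiliensis Pb18. Fungal mitochondrial introns are mobile, and their presence in cox1 often differs between close relatives. Conserved exons allow Pb18 reads to align to the Pb03 graph, and gap closing can then bring Pb18 sequence into the contig. Short-read polishing cannot be relied on to correct a stretch where no short reads map.

Illumina dropout could in principle hide a true Pb03 intron. But this stretch has ordinary GC, and mitochondrial DNA is usually covered deeply in a total DNA preparation. Losing every read across 2 kb, exactly between two covered exons, is very unlikely. Both the Pb03 reads and the Pb03 draft therefore point to absence.

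The intron is most likely a real Pb18 intron that Pb03 lacks, making the assembly a chimera of two species. It should not be annotated as a Pb03 feature. Mapping the Pb03 reads to both versions of cox1 should show reads running directly across the exon-exon junction and none across the exon-intron boundaries. Flanking PCR should likewise give a product about 2 kb shorter from Pb03 than from Pb18. The genome should be finished with Pb03 data alone, using its own long reads or PCR and Sanger sequencing, and every other stretch supported only by MinION reads should be rechecked.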